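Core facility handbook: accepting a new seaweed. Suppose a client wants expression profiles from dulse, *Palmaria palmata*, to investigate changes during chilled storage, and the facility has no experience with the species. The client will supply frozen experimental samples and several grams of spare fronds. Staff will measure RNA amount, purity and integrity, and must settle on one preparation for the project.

Compare two methods before committing the samples, because polysaccharide content is an unreliable guide. In the agar producers *Gelidium vagum* and *Gracilariopsis longissima*, guanidine with a silica column gives several times more RNA than CTAB, with better integrity. In browns such as *Fucus*, CTAB does better. Other reds vary, and dulse is neither an agar source nor a brown.

1. Grind the spare fronds into one frozen powder and weigh six equal portions of 150–200 mg. A shared powder keeps tissue differences out of the comparison.
2. Extract three portions with phenol-free CTAB and lithium chloride precipitation. Replicates reveal whether performance is consistent.
3. Vortex each remaining portion for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. This releases RNA and inactivates RNases.
4. Spin these lysates at 15,000 × g for five minutes to remove debris.
5. Add an equal volume of absolute ethanol to each supernatant so that RNA will bind, and apply it to a silica RNA column.
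6. Remove contaminants with one 400 µL wash of 3 M sodium acetate and two 500 µL washes of 70% ethanol.
7. Spin dry to clear the ethanol, then elute with 20 µL of water. The standard RNeasy Plant Mini kit can replace steps 3–7.
8. Treat all six extracts with DNase so that DNA does not inflate the apparent yield.
9. Require over 1 µg of clean RNA and a 28S/18S ratio of at least 1.0. Both matter, since the highest-yielding recipe can give degraded RNA, as happens with CTAB in *Chondrus crispus*. The outcome identifies a suitable method but does not reveal a mechanism.
10. If neither method passes, try the RNeasy PowerPlant kit or another CTAB recipe. If one passes, adopt it. If both pass, adopt the one giving consistently more intact RNA, or otherwise the easier one.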